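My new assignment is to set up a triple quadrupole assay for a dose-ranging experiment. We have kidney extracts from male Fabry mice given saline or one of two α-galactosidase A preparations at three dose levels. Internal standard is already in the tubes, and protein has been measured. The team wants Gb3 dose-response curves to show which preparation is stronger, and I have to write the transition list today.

I only get the species I program, so I need transitions for Gb3 with zero, one and two extra ceramide hydroxyls. The hydroxylated forms barely respond in kidney, and lumping everything together would flatten both curves onto a shared plateau.

I will build the curves from each mouse's normalized non-hydroxylated sum, comparing preparations at each dose by geometric mean ratio and confidence interval. Each hydroxylated class gets its own percent-of-saline curve. That shows what remains stored and lets me check their resistance, which rests on little evidence so far.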